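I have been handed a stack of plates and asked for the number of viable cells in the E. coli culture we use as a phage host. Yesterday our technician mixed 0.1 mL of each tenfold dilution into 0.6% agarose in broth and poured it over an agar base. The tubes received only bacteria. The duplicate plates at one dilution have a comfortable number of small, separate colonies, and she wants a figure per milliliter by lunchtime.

Hastily labeling these counts as underestimates would discredit good plates. I would worry if I were counting plaques, which grow only as phage spreads through the gel. Agarose can halve their width relative to agar, and conventional 0.5-0.75% overlays can lower titers severalfold. For that job I would start with 0.3% agar and check that softer overlays add no more plaques.

But these tubes received only bacteria. Each colony grows where its founding cell was trapped, so no phage has to travel. I will divide the mean count by (0.1 mL × dilution) and report CFU/mL as usual.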